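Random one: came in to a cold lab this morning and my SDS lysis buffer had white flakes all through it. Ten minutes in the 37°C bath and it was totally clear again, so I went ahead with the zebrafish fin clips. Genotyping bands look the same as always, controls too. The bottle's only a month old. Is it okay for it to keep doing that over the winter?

Yes, that's fine. SDS comes out of solution in the cold, often at around 15°C or below and more readily in salty buffers, and it redissolves unharmed on warming. Repeated rounds over the winter won't wear it out. Your buffer cleared completely and your bands and controls look normal, so there's no reason to replace the bottle or redo the fin clips.

The only thing that matters is getting it all back into solution before you take any out. If you pipette from above the flakes, that portion is short of SDS and what remains in the bottle gradually gets stronger.

For cold mornings, this is all you need:

- Warm it at 37°C until clear, as you did, then swirl or invert gently to mix without foaming. Check the bottom of the bottle, where the last crystals tend to sit.
- Keep it tightly capped at room temperature, away from windows and outside walls. A cupboard in a warmer room may stop the flakes altogether.
- Split some into 15 or 50 mL tubes if the wait gets annoying, since small volumes clear faster.
- If you use proteinase K, add it fresh to the portion you need after the buffer has cleared, so the enzyme isn't warmed repeatedly.

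Don't worry if it clouds again in the sample tubes while you're clipping, because it will clear during the warm digestion. I'd only make a fresh batch if it stopped clearing with warming and mixing. If others share the bottle, write "warm to 37°C and mix if cloudy" on the label so nobody uses it flaky or throws it out.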